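Can more replicates rescue a lopsided count? Consider bacterial surveys of meat that sequence the gene gyrB. The reaction also copies its relative parE, which supplies most of the reads for certain species. Discard those reads and the same species come out too rare every time. Repetition narrows the error bars but cannot restore what was selectively removed.

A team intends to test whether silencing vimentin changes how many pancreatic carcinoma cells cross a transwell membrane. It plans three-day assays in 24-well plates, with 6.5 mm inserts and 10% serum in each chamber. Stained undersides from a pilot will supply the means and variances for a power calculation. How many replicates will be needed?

That calculation would rest on a surviving subset, and if the effect lies entirely in the excluded part, no sample size will reveal it. Detached cells are the discarded reads here. Silencing vimentin can swell their ranks while leaving underside counts flat, so the team could buy a very precise and misleading null result.

Cells that cross can fall into the lower well, and the pilot must count them. Tally viable floaters, fix the floor with 70% ethanol, and count about eight fields. Multiply mean field counts by surface area over field area, using 1.9 cm² for the floor and 0.33 cm² for the membrane. Base the replicate number on the variability of the combined total, and measure that same total in the full experiment.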